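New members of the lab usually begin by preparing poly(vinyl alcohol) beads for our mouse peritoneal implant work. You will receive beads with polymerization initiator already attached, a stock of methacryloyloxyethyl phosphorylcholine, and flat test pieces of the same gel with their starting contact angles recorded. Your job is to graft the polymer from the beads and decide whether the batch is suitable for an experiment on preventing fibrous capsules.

1. Reserve some bare gel, because every later judgement depends on that reference.
2. Always put 50 mM 2-hydroxyethyl 2-bromoisobutyrate into the catalyst bath with the 500 mM monomer. This sacrificial initiator keeps chains near ten units. Leaving it out can yield a rough, micrometre-thick coat that provokes more fibrosis than bare beads do.
3. Treat beads and test pieces together. Purge with argon for at least 30 minutes, since oxygen inhibits polymerization, then expose them to 365 nm light for 20 hours. Wash well and check for residual copper, which is toxic.
4. Test for surface phosphorus, because a correct coating hardly alters the contact angle. Never extend growth to achieve complete wetting, which is a warning of overgrowth.
5. Profile coated and reserved gel under identical optical settings. Release only batches that have gained no roughness, since texture probably overrides the benefit of hydration. A severalfold rise calls for a new batch with more free initiator.
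6. Implant bare controls too, and compare capsule incidence, thickness, and collagen per area. The supporting evidence is limited, and bench tests cannot guarantee the tissue response.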